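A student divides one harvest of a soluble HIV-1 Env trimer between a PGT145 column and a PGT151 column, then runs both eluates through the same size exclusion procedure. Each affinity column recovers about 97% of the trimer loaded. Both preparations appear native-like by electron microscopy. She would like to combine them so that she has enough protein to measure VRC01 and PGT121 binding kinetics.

**Question 1. Under what conditions can the purification antibody change binding elsewhere on a trimer?**

This happens when a column keeps some glycoforms and leaves others behind. The retained molecules may differ at many sites, so CD4-site or V3-glycan binding can shift even though the column targets neither and the particles look native. The effect requires that an appreciable part of the population be excluded.

**Question 2. Does that condition hold for her preparations?**

It does not. Each column returned about 97% of the trimer from the same starting material, so the two eluates contain almost the same population. With so little left behind, any shift caused by selection should be small. The recovery supports this conclusion, whereas the micrographs alone could not.

**Question 3. How should she proceed?**

She should pool the preparations as planned and measure the protein concentration. She can then capture the trimer at a consistent level, inject a dilution series of each Fab, subtract the reference surface and buffer blanks, and fit the kinetics as usual. An additional reference column and glycan mapping are unnecessary for this purpose.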